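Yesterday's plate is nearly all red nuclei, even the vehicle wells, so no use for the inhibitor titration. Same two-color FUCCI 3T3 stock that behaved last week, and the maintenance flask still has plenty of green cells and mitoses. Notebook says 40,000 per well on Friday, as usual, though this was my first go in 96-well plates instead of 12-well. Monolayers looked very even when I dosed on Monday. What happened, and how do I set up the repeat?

Your cells almost certainly became contact inhibited. A 12-well well has about 3.8 cm² of growth area and a 96-well well about 0.32 cm², so the same 40,000 cells went in at twelve times your usual density. They would have been essentially confluent on attachment, and 3T3s respond by parking in G1/G0, which reads as red. Spent medium over the weekend probably added to it. The even monolayers, red vehicle wells and healthy flask all fit.

For the repeat, seed fresh cells from the maintenance flask. The direct equivalent of your old density is about 3,400 per well, but for Friday seeding and Monday dosing I'd use 1,000 to 1,500 in 150 to 200 µL to leave room for growth during treatment. Alternatively, seed 2,500 to 3,000 the day before a 24 hour treatment, or about half that for 48 hours. Aim for roughly 30% confluence at dosing and under 80% in the vehicle wells at readout.

Add a few vehicle-only wells at 500, 1,000, 2,000, 4,000 and 40,000 cells to confirm the cause and find your best density on the same plate. Fill the outer wells with PBS to limit evaporation, and let the plate sit level at room temperature for 15 to 20 minutes before incubating so the cells settle evenly. Keep the vehicle concentration constant across the titration, ideally at 0.1% or less for DMSO.

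Before adding the inhibitor, check for plenty of green nuclei and some mitoses. If even sparse wells are red at that point, remake the plating medium and check that the serum went in. If they turn red only after dosing, recheck the vehicle dilution for the smaller volume.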